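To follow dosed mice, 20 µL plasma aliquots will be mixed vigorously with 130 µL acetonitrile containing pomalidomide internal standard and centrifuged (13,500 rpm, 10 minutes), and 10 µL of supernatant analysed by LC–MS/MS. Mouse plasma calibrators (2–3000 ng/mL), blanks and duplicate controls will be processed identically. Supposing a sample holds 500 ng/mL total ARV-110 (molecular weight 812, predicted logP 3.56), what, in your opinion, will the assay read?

My first thought is whether a large, fairly lipophilic drug could go down with the protein pellet. ARV-110 is probably highly protein bound, and pomalidomide is too different to track its recovery reliably. But 130 µL of acetonitrile added to 20 µL of plasma gives about 87% organic solvent, which unfolds the binding proteins and should release the drug. The supernatant would hold only about 67 ng/mL, so solubility should not limit extraction.

Even if some drug stays trapped, I would lose the same fraction from the identically processed plasma calibrators. With a recovery of, say, 70% in both, the curve still returns the right concentration. To shift the answer appreciably, recovery would have to differ between samples and calibrators by roughly 15% or more. I see little reason for that with the same matrix, reversible binding, vigorous mixing and a concentration well inside the calibrated range.

I expect the assay to read about 500 ng/mL total ARV-110, with ordinary analytical scatter putting most results at roughly 450–550 ng/mL. No correction for recovery or dilution is needed, because the calibration already includes both.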